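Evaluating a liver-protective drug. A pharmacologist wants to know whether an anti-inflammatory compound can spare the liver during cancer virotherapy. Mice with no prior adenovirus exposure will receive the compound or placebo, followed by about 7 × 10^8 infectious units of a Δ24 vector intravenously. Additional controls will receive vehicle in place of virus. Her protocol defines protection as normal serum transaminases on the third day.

Protection must be tested twice. Measure ALT, AST and LDH in all groups at about 12 hours and at 48–72 hours, comparing drug with placebo and vehicle each time. Early enzyme release accompanies capsid-associated death of Kupffer cells, the liver's macrophages, and may resolve by day three even without treatment. Later damage, sometimes severe, is linked to hepatic viral gene expression. A drug might prevent only one. Certain vectors cause just the early rise in BALB/c mice, but findings vary among laboratories, so confirm your model's time course in a pilot.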